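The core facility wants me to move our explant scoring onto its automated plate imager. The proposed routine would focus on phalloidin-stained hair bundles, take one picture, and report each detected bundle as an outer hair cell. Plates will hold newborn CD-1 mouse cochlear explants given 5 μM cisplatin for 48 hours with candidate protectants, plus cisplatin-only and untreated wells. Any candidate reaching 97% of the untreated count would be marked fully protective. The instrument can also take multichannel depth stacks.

Even perfect bundle detection wouldn't support that threshold. With this cisplatin treatment, newborn CD-1 explants have somewhat under a tenth of their outer hair cells showing a bundle without a detectable body. A single surface picture would count those as intact, and I only have a 3% margin. I can't tell in advance how each candidate will change that share, so a blanket deduction won't help.

I need the imager to look underneath. After fixation and permeabilization, I'll use TRITC phalloidin at 1:1000 for bundles, and rabbit anti-myosin VIIa at 1:1000 followed by Alexa Fluor 488 anti-rabbit at 1:500 for bodies. Stacks must run from the bundle tips through the full depth of the hair cells.

The software should accept a bundle only when it connects to a labeled body. I'll compare some of its calls with the stacks by eye, so that it doesn't credit a neighbor's body. Every well gets the same rule, segment length and cochlear position, and I'll apply the 97% threshold to those paired counts.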